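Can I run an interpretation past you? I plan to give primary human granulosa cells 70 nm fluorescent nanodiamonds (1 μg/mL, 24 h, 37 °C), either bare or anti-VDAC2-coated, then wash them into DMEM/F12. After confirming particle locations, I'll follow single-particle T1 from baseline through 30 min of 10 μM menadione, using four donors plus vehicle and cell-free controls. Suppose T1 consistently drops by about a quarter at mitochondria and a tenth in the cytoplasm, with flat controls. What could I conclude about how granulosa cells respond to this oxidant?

T1 shortens when magnetic noise rises close to the diamond, so I would first check whether anything besides the response to menadione could produce that change.

The day of particle loading could conceivably stress the cells. However, diamond is chemically quite inert, 1 μg/mL is a low dose, and soluble additives from the antibody stock should be heavily diluted and then washed away. Any lingering stress is also present at baseline and in the vehicle dishes. To change your interpretation, loading would have to deplete antioxidant defences enough to create a response that otherwise would not occur. That is unlikely, particularly as menadione redox cycles in unstressed cells too.

The medium and solvent deserve a thought because DMEM/F12 contains iron, copper and photosensitising riboflavin, and you are illuminating it repeatedly. But drift from light, solvent or the medium change should appear in the vehicle controls, while direct chemistry between menadione, medium and diamond should appear without cells. Both are flat. Menadione itself has no unpaired electrons until it is reduced to its semiquinone, which is part of the cellular process you want to detect.

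The coating matters mainly when comparing locations, since only the mitochondrial probes carry antibody. A protein layer can alter sensitivity, but it would have to roughly triple the response to explain the difference: your T1 drops correspond to relaxation rate increases of about 33% and 11%. An added layer is more likely to hold radicals further away, and bare particles acquire their own protein coat anyway.

With locations confirmed, you could reasonably conclude that menadione raises local radical levels in granulosa cells within 30 minutes, with a stronger response at the mitochondrial surface than at the cytoplasmic sites sampled. That fits redox cycling producing semiquinone and superoxide. Compare absolute changes in 1/T1, and treat the ratio between sites as approximate, since the measurement neither identifies the radical nor establishes cell damage.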